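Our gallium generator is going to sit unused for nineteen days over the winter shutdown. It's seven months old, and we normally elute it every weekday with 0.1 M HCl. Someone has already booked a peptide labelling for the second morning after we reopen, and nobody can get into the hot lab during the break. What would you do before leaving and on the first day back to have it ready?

Keep the booking, because one day of flushing is normally enough after nineteen days. The gallium regrows within hours, but zinc-68, other metals and some free germanium-68 accumulate while the column stands, so the first eluates are unsuitable for labelling.

On the last day, do a normal full elution, record the yield and keep a sample as your breakthrough baseline. Leave the column wet or dry as the manufacturer specifies, since models differ, and close and cap the lines. Make sure you have metal-free 0.1 M HCl, buffer, cartridges and enough peptide for a trial run.

On the first morning back, check for leaks and elute with fresh acid at the usual flow rate, using about 10 mL or the manual's restart volume. Measure that eluate and set it aside as potentially long-lived waste. Elute twice more, three to four hours apart, keeping samples for breakthrough. Expect about 5% less activity than before the break from germanium decay, and allow for regrowth being only about 84% complete at three hours and 91% at four.

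Use the afternoon eluate for a trial labelling with your usual peptide amount, as this is the best test of readiness. On the booked morning, elute early if you can leave three to four hours before synthesis. Otherwise, the previous afternoon's elution will do.

The catch is the breakthrough result. Conventional counting needs about 48 hours for the gallium to decay, so it won't be ready for the second morning. That is usually manageable for bench work, but if the product is for patients and your procedure requires a result after a shutdown, move the booking back a couple of days. The usual limit is 0.001%.

If the trial labels poorly, flush another two or three times and use just the peak fraction or cation exchange purification, where your method allows. Call the supplier if the yield stays low or breakthrough stays high.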